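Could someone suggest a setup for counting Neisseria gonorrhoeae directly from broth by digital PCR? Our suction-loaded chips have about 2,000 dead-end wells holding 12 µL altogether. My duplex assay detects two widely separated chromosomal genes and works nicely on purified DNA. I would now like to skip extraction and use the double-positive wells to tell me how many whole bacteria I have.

Put the bacteria into the chip on their own, before they touch any PCR reagent. Master mix can lyse gonococci, so making up the reaction in a tube lets their DNA fragment and drift into different wells. You would see too few cells and too much free DNA. Adding them last and rushing still exposes them, whereas a cell already in a well keeps both genes there when it breaks.

Dilute in fresh Graver-Wade medium and draw in 2.5 µL containing roughly 250 CFU. Follow with 8 µL of cell-free mix containing 5 µL of 2x master mix. Seal with oil straight away and begin the program with 10 minutes at 95°C.

Cells per well equals ln[q0/(qA × qB)], where qA, qB and q0 are the fractions negative for A, B and both. Multiply by well count and dilution factor, then divide by the suspension volume in those wells.

Check a dilution series against plate counts. How much this gains over very quick premixing is unsettled, so run a premixed chip alongside.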